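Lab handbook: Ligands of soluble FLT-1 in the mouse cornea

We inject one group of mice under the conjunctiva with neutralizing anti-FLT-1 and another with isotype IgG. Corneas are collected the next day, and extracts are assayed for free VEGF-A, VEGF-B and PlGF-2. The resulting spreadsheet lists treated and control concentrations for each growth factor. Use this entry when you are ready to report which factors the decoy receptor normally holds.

Labeling every unchanged factor "not sequestered" can erase a real pool from your report. Apart from turnover, the increase is about the bound pool times the fraction displaced. That fraction can be high for one ligand and near zero for another, despite overlapping binding sites. Steps 1 to 4 therefore matter most and must be run for every factor.

1. Coat wells with recombinant FLT-1, block, and preload ligand, initially at 2 ng/ml for two hours at room temperature. Antibody added first would reveal only whether it prevents binding.
2. Incubate for about six hours with ligand alone, ligand plus isotype, or ligand plus anti-FLT-1. Hold ligand constant so that the wells are comparable, and bracket the expected corneal antibody concentration.
3. Wash, then apply biotinylated anti-ligand antibody and streptavidin-HRP. Require a clear, unsaturated signal, because saturation hides losses.
4. Subtract background and record 1 − (antibody signal / isotype signal). This estimates the fraction displaced.
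5. Spike anti-FLT-1 into each ELISA's standards and confirm an unchanged curve, to exclude interference.
6. Separately add excess receptor, which should push the signal toward background if the kit reads only free ligand. Expect a free fraction near Kd / (Kd + R), where R is the molar concentration of receptor sites. Neither ELISA check demonstrates displacement.
7. Classify each factor. Displacement with a rise supports sequestration without sizing the pool. Displacement without a rise suggests a small pool or fast clearance. A flat level without demonstrated displacement is inconclusive.
8. Pursue resistant factors with a validated displacer, direct measurement of complexes, or receptor depletion. Knockdown against the soluble isoform's unique region also distinguishes it from membrane FLT-1, which a shared-ectodomain antibody cannot do. Kinase-deficient mice control only for signaling, since their receptor still binds ligand.

Evidence for selective release is limited to one antibody on immobilized receptor-Fc, and its extent in tissue is unknown. Repeat the plate assay whenever you change antibody or ligand.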